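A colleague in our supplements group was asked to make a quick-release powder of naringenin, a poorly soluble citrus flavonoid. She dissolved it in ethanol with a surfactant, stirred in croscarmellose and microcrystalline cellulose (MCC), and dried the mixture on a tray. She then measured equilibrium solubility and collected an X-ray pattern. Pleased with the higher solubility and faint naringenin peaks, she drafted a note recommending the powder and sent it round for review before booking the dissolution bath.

The recommendation is premature, because a powder can be highly soluble and barely crystalline yet release slowly. The step that most needs examining is drying with MCC, which can put a preparation ahead of a dry blend or behind it. With ezetimibe, postponing the MCC can approximately double early release, while extra surfactant does little for the slow version. Reports from different labs conflict, however, and the following recipe is unproven for naringenin.

She should begin by dissolving one part naringenin and 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in the least ethanol that works. She should knead this with about 2.5 parts croscarmellose and no other solid, dry it for a day at 40 °C, and sieve to roughly 0.3–0.85 mm.

Only then should MCC be blended in, until Carr's index is near 20% or less. That index is 100 × (tapped density − bulk density) / tapped density, and reaching it may require some ten parts.

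The deciding test sets this powder against both a dry blend and the same composition prepared by her original route, using the same granule fraction. She should run equal doses in triplicate, rank the amounts dissolved at about ten minutes, and then use early dissolution to choose the surfactant level. If her original route wins, she should keep it.

If it lags despite similar solubility, a matrix effect is possible. She can look for aggregates by electron microscopy and for increased cellulose crystallinity, calculated as 100 × (I22.5 − I18) / I22.5 from intensities at those 2θ angles with copper radiation. These would be clues only.

Her revised note should state the test conditions, since the order could change with finer granules, less MCC, a soluble filler or a medium without surfactant. It should also explain that any gain in absorption may be much smaller than the gain in the bath.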